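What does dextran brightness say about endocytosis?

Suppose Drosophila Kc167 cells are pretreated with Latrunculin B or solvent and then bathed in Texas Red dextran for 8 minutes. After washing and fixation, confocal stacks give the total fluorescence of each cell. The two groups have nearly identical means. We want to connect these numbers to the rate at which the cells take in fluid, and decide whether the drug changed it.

Dextran enters at rate J, but cells also expel it, sometimes within minutes. For one pool with efflux constant k,

dF/dt = J − kF, so F(t) = (J/k)(1 − exp(−kt)).

At short times, F ≈ Jt(1 − kt/2). Brightness therefore tracks entry within about 10% only while t < 0.2/k.

Now let a drug halve entry and stop exit, giving F = Jt/2. This equals the control signal when kt/2 = 1 − exp(−kt), or t ≈ 1.6/k. With an illustrative k of 0.2 per minute, a twofold defect is clear at 1 minute and invisible at 8.

So measure J with a 1-minute pulse of 1–2 mg/mL dextran. Add 3, 5 and 10 minute pulses at equal total drug exposure.

Measure k separately by making J zero. Load untreated cells for 2 hours, wash, and chase in drug or solvent, sampling densely for 5 minutes. The initial fractional loss per minute estimates k. Slowly emptying compartments can bias this downward, so confirm that early control uptake is linear.

An early deficit that fades, alongside slower efflux, shows that both processes are inhibited.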